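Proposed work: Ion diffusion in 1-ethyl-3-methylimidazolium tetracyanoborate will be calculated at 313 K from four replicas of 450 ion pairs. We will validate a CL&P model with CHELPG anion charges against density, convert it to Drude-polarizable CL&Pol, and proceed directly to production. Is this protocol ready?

Colleague's comment: The validation comes before the change most likely to expose a fault. Surface fits leave deep-lying parameters uncertain, and letting a system react to its own fields can make that uncertainty matter.

That is probably what happens to this anion's boron and carbons in phosphonium salts, where polarization with CHELPG brings aggregation and diffusion four to seven times too slow. Your cation and temperature differ, so I can only suspect that you will underestimate mobility too.

Please add two polarizable pilots, one with CHELPG and one with atomic dipole moment corrected Hirshfeld (ADCH) charges, symmetry-averaged and totalling −1. ADCH restores agreement in the phosphonium salts when Lennard-Jones scaling is limited to cation–anion pairs, so use that limit in both. Look for anion–anion contacts that grow relative to CL&P, and choose the charges by comparison with experimental density and diffusion together.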